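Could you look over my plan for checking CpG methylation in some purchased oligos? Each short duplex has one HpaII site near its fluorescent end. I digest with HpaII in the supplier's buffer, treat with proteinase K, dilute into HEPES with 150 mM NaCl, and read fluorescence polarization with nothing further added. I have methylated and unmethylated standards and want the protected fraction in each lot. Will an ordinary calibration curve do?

Yes, an ordinary calibration suits this assay. Physiological salt becomes a concern when the signal depends on a protein such as tandem GST-MBD1 choosing between methylation states. That fusion can bind indiscriminately at 150 mM NaCl and may need 300–400 mM. Findings differ among labs, so check both standards across salt concentrations if you ever adopt it.

Your samples are treated with protease and receive no binding protein afterwards. Their polarization reflects whether the dye sits on intact DNA or on a small, rapidly tumbling fragment, so keep your buffers.

Mix the standards to give 0, 25, 50, 75 and 100% methylated DNA at the same total concentration, and process them alongside your lots. Include undigested controls, and confirm that longer digestion lowers the unmethylated reading no further. Plot the replicate means against composition, inspect the fit, and interpolate each lot. Report the answer as the fraction protected from HpaII, since hemimethylated or unannealed material can also resist cutting.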